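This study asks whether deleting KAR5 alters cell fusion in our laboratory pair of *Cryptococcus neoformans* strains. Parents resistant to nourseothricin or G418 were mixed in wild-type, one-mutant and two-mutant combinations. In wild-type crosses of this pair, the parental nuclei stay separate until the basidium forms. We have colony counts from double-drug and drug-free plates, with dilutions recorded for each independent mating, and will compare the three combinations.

The analysis will use double-resistant colony frequency as its measure of cell fusion. Such counts can mislead when nuclei normally merge soon after the cells do, as often happens in *C. deneoformans*, because a karyogamy mutant may then fuse and fail to grow. In our strains, karyogamy waits until the basidium. The selected colonies arise without that step, so the standard analysis is appropriate.

1. Each count will be converted to colony-forming units per milliliter using its dilution and plated volume.

2. The double-drug value will be divided by the drug-free value from the same mating.

3. Each mutant frequency will be divided by that of the wild-type cross run alongside it.

4. Ratios for one-mutant and two-mutant crosses will be reported separately with confidence intervals, treating independent matings as replicates.

A ratio near one with a narrow interval will be read as showing that KAR5 is dispensable for cell fusion in this background. The existing plates are sufficient, and no additional imaging or outgrowth correction is planned.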